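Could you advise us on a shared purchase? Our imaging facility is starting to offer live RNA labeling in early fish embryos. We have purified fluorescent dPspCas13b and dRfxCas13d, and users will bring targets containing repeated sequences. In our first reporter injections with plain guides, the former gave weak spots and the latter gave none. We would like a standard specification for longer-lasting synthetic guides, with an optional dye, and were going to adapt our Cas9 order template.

Write two specifications, because these proteins carry their direct repeats at opposite ends. A Cas9 template that protects both ends would always alter the repeat, which Cas13 needs to recognize.

1. For PspCas13b, the layout is 5′-spacer-repeat-3′. Put 2′-O-methyl phosphorothioate (MS) on the first three spacer nucleotides, Cy3 on the 5′ end, or both. Request a native repeat ending in 3′-OH.
2. For RfxCas13d, the layout is 5′-repeat-spacer-3′. Put MS on the last three spacer nucleotides and leave the 5′ repeat alone. Keep this protein in your lineup, since it may label only with modified guides.
3. Have the guides HPLC purified. Start with 5.6 µM protein and 8.4 µM guide, injecting about 1 nL at the one-cell stage. Extra protein can help dRfxCas13d but raises dPspCas13b background.
4. Run plain and non-targeting guides alongside, score nuclear puncta in the protein channel, and confirm them by single-molecule FISH.

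Cy3 on the PspCas13b repeat can destroy labeling. Whether other repeat modifications do so is unsettled, but you do not need them for imaging through gastrulation.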